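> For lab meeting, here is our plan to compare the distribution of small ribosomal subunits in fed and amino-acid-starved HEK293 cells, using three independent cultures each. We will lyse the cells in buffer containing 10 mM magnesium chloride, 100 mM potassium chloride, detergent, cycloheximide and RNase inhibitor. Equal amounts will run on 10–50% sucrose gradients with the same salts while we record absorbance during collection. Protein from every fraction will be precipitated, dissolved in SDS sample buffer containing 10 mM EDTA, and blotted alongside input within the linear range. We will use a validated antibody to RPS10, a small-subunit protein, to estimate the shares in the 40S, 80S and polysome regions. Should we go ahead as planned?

What you will write down is the RPS10 signal in each region divided by its total across the gradient. For that to reflect the cells, subunits have to hold their state after lysis, sediment accordingly, survive precipitation and give a proportional band. Let's see whether starvation could change any of those steps without changing the real distribution.

Ribosomes could run off or come apart during handling, but you have cycloheximide, magnesium and RNase inhibitor, and the gradient salts match the lysis buffer. The EDTA gave me a moment's pause because it dissociates ribosomes. However, it arrives after the fractions are in separate tubes, so it cannot move RPS10 from one region to another.

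Next I wonder about the 80S peak. From general knowledge of translation, starved cells accumulate idle ribosomes, and at this salt concentration those will sediment with translating monosomes. That would matter if you called the 80S share active translation. You are only asking where the small subunits are, and an idle 80S belongs in that count.

Could the protein misreport the particle? I know RPS10 can be ubiquitinated when ribosomes collide, which would shift some of it out of the main band. That is usually a small part of the pool, though, and I would not expect it to rival the large redistribution that starvation normally causes. Free RPS10 should be scarce and would stay near the top, outside your three regions.

That leaves recovery and detection. Precipitation might vary with sucrose concentration, but both conditions pass through the same gradients, so this is unlikely to manufacture a difference. You already have input to compare against, blots in the linear range and an absorbance trace that would expose a serious mismatch. Using shares within each gradient also cancels modest loading differences, and independent cultures give you proper replication.

None of these worries holds up well enough to change anything. I am confident the design measures what you want, so go ahead as planned.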